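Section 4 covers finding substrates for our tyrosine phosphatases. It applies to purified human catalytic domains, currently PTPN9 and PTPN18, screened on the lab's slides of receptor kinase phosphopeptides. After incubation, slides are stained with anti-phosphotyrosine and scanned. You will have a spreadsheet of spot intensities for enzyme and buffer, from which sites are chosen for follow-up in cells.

Log a site as a substrate only after the checks below, because bound protein and contaminants can also reduce staining.

1. Include the catalytic mutant at the wild-type concentration to test whether loss needs catalysis. Score well-stained spots as 1 − (treated / buffer). Flag shared hits for investigation, as cysteine mutants may trap substrates.
2. Add 100 µM orthovanadate to one repeat and 600 µM soluble phosphopeptide to another. Expect preserved signal, but continue regardless, because both can prevent binding too.
3. Stain a treated slide for the enzyme to locate retained protein.
4. Soak enzyme and buffer slides in 6 M and then 3 M urea for 20 minutes each, rinse with water, and stain. Regained signal identifies masking.
5. Assay top hits, a random non-hit and a known substrate in solution. Quench time points with 1% trifluoroacetic acid and measure both forms by HPLC. Never skip this step, since it alone shows product.
6. Determine kcat/KM and compare it with related phosphatases, because the best peptide offered may still be a poor substrate.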